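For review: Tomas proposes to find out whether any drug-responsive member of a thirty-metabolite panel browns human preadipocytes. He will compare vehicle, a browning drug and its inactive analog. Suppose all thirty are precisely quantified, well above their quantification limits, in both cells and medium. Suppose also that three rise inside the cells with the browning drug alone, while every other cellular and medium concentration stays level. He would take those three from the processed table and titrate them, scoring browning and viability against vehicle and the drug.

His shortlist would be right, and he should proceed.

Choosing cellular increases from a processed table goes wrong when it excludes other responsive metabolites. In cultured human preadipocytes, a compound can fall inside treated cells, rise in the medium at an intensity too low for the software to report, and still reproduce browning when added. A search that ignores decreases or trusts blank medium entries would lose it.

Here every panel member has a reliable concentration in both compartments. Nothing falls inside, nothing rises outside, and no peak lies near a reporting limit. Whether secretion or leakage would lie behind such a pattern makes no difference, because the pattern is absent from the compounds he is asking about. The three increases make up the entire response of the panel, and the analog already shows that they are specific to the browning drug.

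The planned titrations will answer his question directly. He should order those three compounds and run the browning and viability assays as proposed.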